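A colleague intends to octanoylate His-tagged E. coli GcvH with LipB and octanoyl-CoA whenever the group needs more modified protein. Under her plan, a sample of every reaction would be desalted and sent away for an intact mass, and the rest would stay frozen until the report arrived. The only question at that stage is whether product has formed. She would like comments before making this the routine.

Make 12% SDS-PAGE the routine check, and look for product beneath the starting protein. Mass spectrometry would give a correct answer, but it adds preparation and delay to a question that an ordinary gel settles in hours.

It is natural to rule out a gel when a protein of about 16 kDa gains only 126 Da. However, this tagged GcvH moves visibly faster once it is octanoylated. The reason is unknown, although mass measurements exclude cleavage.

She should prepare a no-enzyme control with each batch, stop a sample of both tubes in SDS loading buffer at 1× final, and run them next to apo-GcvH. The written procedure should state that the upper GcvH band is the apo form, because anyone expecting the heavier species to lag behind will reverse the assignments. Two GcvH bands indicate that some substrate remains.

When the reaction lane contains a lower GcvH band that the control lacks, she should record the batch as containing octanoylated product and carry on with it that day.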